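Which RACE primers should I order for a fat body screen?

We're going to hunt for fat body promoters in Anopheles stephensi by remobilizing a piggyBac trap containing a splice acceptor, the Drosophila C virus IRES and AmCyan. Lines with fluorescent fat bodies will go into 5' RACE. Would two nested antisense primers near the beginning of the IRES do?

Those primers could miss your transcripts. This trap can fluoresce while splicing to a cryptic acceptor 15 nucleotides before AmCyan's start codon, which removes the IRES. Support for this is sparse, so check one glowing line by reporter-primed RACE, with a control lacking reverse transcriptase.

First try placing all antisense primers within AmCyan's coding sequence, which is present with either acceptor. Sequence every product, including surprisingly short ones. Read upstream to wherever the cassette sequence actually ends, and map what lies beyond it to find your fat body gene.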